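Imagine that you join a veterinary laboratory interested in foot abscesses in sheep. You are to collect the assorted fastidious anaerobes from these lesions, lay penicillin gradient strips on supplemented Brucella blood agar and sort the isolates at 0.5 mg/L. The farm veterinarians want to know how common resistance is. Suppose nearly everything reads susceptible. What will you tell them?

A susceptible strip result can conceal an isolate that the reference method calls resistant. Across mixed rare, fastidious anaerobes and *Capnocytophaga*, Liofilchem MTS/bioMérieux strips miss about half of the penicillin resistance found by agar dilution. Your sheep may carry different genera, and genus matters, so take that as a reason to check and never as a number to multiply by.

Which isolates do you check? Your instinct will be the few resistant ones, but no missed resistance can be hiding there. Take the susceptible pile and run agar dilution.

You make twofold penicillin steps across the breakpoint in Brucella agar, adding 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K. You spot about 100,000 colony-forming units, with reference strains alongside. Give them 48 hours anaerobically at 35 °C, or up to 96 if the drug-free controls are struggling, and keep your breakpoint unchanged.

Then count the newly resistant isolates in with the others. Tell the veterinarians that the strip figure is probably low, and give them the retested rate, with its method, as your answer.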